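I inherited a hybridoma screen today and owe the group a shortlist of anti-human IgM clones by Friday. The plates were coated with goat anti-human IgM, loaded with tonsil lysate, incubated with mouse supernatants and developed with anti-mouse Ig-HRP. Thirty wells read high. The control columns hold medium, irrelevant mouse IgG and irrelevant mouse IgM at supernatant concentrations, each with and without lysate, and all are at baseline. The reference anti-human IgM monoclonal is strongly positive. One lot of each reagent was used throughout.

My first thought is whether the coat could be holding mouse antibody by itself. That happens when an anti-human IgM serum also recognizes mouse μ chains, which adsorption on mouse Ig does not reliably prevent. Anti-mouse Ig then lights up IgM secretors whatever they bind. In that case I would want protein G-HRP detection over an F(ab')2 coat.

But the control columns already answer this. Irrelevant mouse IgM went through the assembled assay at a realistic concentration, on this very lot, and gave nothing with or without lysate. This coat is not capturing mouse IgM, so I have no reason to add another detector or distrust the IgM clones.

I will read the plates in the ordinary way, subtracting the blanks, ranking the thirty wells and expanding those that repeat. They can be isotyped as usual. Since tonsil lysate may bring other proteins along with the IgM, routine confirmation will use purified antigen and cells with and without IgM. Friday's shortlist can come from the data I already have.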